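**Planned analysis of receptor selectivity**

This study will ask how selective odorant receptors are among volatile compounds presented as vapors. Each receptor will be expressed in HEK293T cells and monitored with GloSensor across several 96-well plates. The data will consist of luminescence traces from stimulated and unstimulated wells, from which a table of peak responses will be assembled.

Medium volume will be fixed at 50 µL per well across all plates, unstimulated wells included. Thinning the layer to hasten odorant arrival is counterproductive, as peaks are roughly threefold lower at 20 µL. A volume difference between plates could thus be misread as a preference for certain compounds. Response will be defined as the maximum of the stimulated trace after the same plate's blank has been subtracted at each reading. A response will enter the selectivity table only if both the well and its blanks were run at 50 µL.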